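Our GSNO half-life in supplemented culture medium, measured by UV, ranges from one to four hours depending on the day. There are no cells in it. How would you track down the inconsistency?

My first suspect is the medium's age and handling. Trace copper and iron break down GSNO much faster when cysteine or ascorbate is there to reduce them, and those reductants fade during storage and warming. Serum, if you use it, adds variable thiols and enzyme activity. Next comes pH, since bicarbonate medium can climb towards pH 8 in air, followed by differences in light, temperature and the GSNO stock.

I would run one side-by-side experiment using a single fresh stock, kept dark on ice and checked at 335 nm (about 920 M⁻¹ cm⁻¹). Compare freshly supplemented medium, your oldest bottle, basal medium and fresh medium with 100 µM DTPA, in duplicate. Include phosphate buffer at pH 7.4 with DTPA as a reference, which should lose little over four hours in the dark. Measure pH and temperature at both ends of the run.

If fresh and old media differ at the same pH, freeze single-use aliquots of one batch and add labile supplements at a fixed time. If basal medium is much slower, add the supplements back individually to find the one to control. Strong protection by DTPA implicates metals, so standardise your water and use disposable or acid-washed cuvettes. If pH drifts, equilibrate under your usual CO₂ and stopper with little headspace. If even the reference decays quickly, check light exposure and try another GSNO batch.

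Check the fitting too, which you can do with your existing data. At 100 µM, GSNO gives only about 0.09 absorbance, so a small background shift, especially from phenol red, can badly distort the half-life. Curves with similar initial slopes but different plateaus point to this. In future runs, subtract a matched medium blank at every time point.

If the variation survives three days of standardised runs, follow the GSNO peak by HPLC, which separates it from the background and from other nitrosothiols that absorb at the same wavelength.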